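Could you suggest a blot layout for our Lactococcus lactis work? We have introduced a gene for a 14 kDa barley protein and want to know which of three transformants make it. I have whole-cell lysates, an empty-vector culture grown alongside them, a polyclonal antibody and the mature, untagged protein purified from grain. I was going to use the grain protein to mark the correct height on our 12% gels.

Scoring against the grain protein alone could make you discard a good transformant. Lysate can retard a small protein, placing its band above an identical purified sample. The evidence comes from CfaB in E. coli in one laboratory, so let your first blot show whether Lactococcus does this too.

Split the empty-vector lysate in two. Add grain protein to one half, aiming for a signal like that of your transformants, and then add sample buffer. Run grain protein alone, that mixture, the transformants and the remaining half in adjacent wells, keeping the amount of cell material constant across lysates.

The mixture marks the correct height. Keep transformants whose band lines up with it, provided the unsupplemented half is blank there. Any gap between the mixture and grain protein alone is the lysate's contribution, and repeat runs will tell you how much variation to allow.

For a doubtful transformant, put grain protein into its own lysate. A single intensified band favours identity. Two persistent bands suggest that the bacterium processes or degrades the protein differently.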